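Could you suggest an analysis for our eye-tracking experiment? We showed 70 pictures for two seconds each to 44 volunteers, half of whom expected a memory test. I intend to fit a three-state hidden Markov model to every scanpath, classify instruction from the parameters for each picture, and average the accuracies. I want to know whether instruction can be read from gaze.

Plan to run the entire analysis at least ten times, using seeds listed in advance. Each fit depends on its random starting values, enough that significance can come and go even in a 70-picture average. Permuting labels on one set of fits cannot expose this, because those fits never change.

For each seed, refit every model with three consistently ordered states. Cross-validate each picture's classifier using just the first principal component. Learn scaling, component and classifier from training data, with both groups pooled.

Then shuffle instructions among volunteers about 2,000 times and repeat the cross-validation. If b of B shuffles match or beat the real accuracy, p = (1 + b)/(1 + B). Shuffled accuracy should average about 50%. Anything much higher calls for a search for leakage.

Publish every seed's mean and median accuracy, shuffled accuracy and p-value, and call the finding fragile if only some are significant. Compare fixation counts and durations too, since instruction may affect gaze without supporting classification.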